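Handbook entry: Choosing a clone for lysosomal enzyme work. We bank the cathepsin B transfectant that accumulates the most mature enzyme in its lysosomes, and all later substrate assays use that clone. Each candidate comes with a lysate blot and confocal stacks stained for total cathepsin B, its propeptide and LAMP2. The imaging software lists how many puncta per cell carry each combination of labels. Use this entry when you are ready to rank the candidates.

1. Before ranking, find cells whose reducing blot shows precursor without detectable mature enzyme. You need them because a propeptide exposed on a blot may be concealed in fixed lysosomes, letting a clone full of precursor win. Inhibitor treatment alone does not qualify, since cleavage may continue.
2. Stain and image these cells alongside the candidates with identical settings, so that differences reflect the cells.
3. Score both antibodies across at least three independent cultures. Punctateness is 100 × standard deviation / mean in summed stacks of cytoplasm without the nucleus. Three-dimensional Pearson correlation with LAMP2 measures location.
4. If the control also shows the gap between antibodies, or you have no control, do not rank by propeptide-negative puncta. Their form is unknown, so rank by the mature band in isolated lysosomes.
5. If the gap accompanies cleavage only, rank provisionally and confirm with a lysosome blot before banking.
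6. Check knockout cells and reactivity with both host and introduced enzyme, because evidence for concealment is limited and antibody faults can look similar.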